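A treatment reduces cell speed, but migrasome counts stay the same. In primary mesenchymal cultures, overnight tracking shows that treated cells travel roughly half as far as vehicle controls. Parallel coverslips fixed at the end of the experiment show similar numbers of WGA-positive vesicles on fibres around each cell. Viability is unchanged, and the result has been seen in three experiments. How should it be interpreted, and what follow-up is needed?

The treatment slows migration without detectably changing the number of migrasomes present at the endpoint. That is plausible, because mesenchymal stromal cells can also form fibres and migrasomes when their edges retract while stationary, so counts need not follow speed. It does not establish that formation is unchanged, because the count reflects both production and loss. Slower cells could make fewer migrasomes that last longer, or make more per distance travelled.

1. Image live with dilute fluorescent WGA every 5 to 10 minutes, scoring new migrasomes per cell per hour and their lifetimes. This separates production from loss. Note whether each arises on a migration trail or at a stationary cell's retracting edge.
2. Measure fibre length and vesicles per 100 µm around the whole cell on your existing coverslips, comparing experiment means.
3. If treatment began after attachment, repeat with a count at dosing, since earlier migrasomes could mask a decline.
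4. Confirm identity with TSPAN4 or integrin α5, as WGA also labels retraction debris.

If formation per hour is unchanged, you can conclude that production tolerates this degree of slowing.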